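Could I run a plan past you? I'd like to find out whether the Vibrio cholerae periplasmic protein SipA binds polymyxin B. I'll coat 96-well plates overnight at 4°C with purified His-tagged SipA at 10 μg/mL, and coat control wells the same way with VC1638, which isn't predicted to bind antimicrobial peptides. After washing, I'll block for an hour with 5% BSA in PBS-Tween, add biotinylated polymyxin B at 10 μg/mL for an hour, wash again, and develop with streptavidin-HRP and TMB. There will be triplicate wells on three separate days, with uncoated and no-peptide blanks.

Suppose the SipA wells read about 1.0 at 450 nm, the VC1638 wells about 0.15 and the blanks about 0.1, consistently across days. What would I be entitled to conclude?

I start from what plate assays were built around: antibodies and protein antigens that tolerate adsorption, stay bound through washes and barely notice a label. Polymyxin B is small, cationic and amphipathic, so I wonder about both stickiness and the label. Poor folding or rapid dissociation would mainly lose signal, which is not the problem here.

Could SipA be binding biotin itself? It would need a pocket tight enough to survive washing, which is rare, and I see no reason to expect one. A biotin buried in such a pocket would also be largely unavailable to streptavidin. A strong signal fits much better with the peptide being held and its biotin exposed, so I would dismiss this.

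Could polymyxin simply be sticking to plastic, protein or co-purified lipopolysaccharide? The blanks rule out much binding to the blocked plate, and VC1638 argues against general protein stickiness or, if prepared the same way, routine contamination. After blank subtraction, the signals are about 0.9 and 0.05. Contamination would have to be strongly selective for SipA to produce that gap, which is possible but less likely than binding.

I think you could conclude that purified, immobilized SipA binds biotinylated polymyxin B in vitro, selectively relative to VC1638, which is good evidence that it binds polymyxin B. One concentration gives no affinity, and the assay does not establish binding or protection in living cells. Competition with unlabelled polymyxin B would be a natural extension.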